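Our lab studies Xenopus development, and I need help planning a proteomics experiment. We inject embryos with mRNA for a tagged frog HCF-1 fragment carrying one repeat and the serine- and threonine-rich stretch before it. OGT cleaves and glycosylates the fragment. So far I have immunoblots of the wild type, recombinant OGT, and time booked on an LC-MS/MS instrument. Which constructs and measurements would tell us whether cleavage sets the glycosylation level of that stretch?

The choice that matters most is how you prevent cleavage. In human HCF-1, replacing the cleavage glutamate, even with glutamine, preserves docking and tightens binding to OGT loaded with UDP-GlcNAc. Upstream glycosylation falls, probably because the enzyme is held on the repeat. Such a mutant could persuade you that cleavage promotes glycosylation when it does not.

1. Align your repeat with a human one. Change the threonines corresponding to positions 17, 19, 21 and 22 to alanine, retaining glutamate 10. This docking mutant is your main test.
2. Remove the entire repeat in a confirming construct. Make a glutamate substitution only to look for trapping.
3. Before ordering, predict the tryptic peptides. If the upstream stretch needs added lysines, put them in every construct and verify that they change neither cleavage nor overall glycosylation.
4. Blot embryo lysates to confirm that the mutants stay uncut.
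5. Compare OGT binding with UDP-GlcNAc present, since using UDP or no cofactor hides the tighter binding. Test the upstream stretch alone too. If it needs the repeat to recruit OGT, the docking mutant cannot isolate cleavage.
6. Excise wild-type precursor and product as separate bands, and run their digests alongside those of the mutants.
7. For the same upstream peptide, divide each glycoform's signal by the summed signal of all forms, unmodified included.
8. Read the distributions together. Similar profiles in precursor, product, docking mutant and deletion argue that cleavage has little effect. A decrease only in the glutamate mutant indicates an artifact. A shift shared by docking mutant and deletion could mean lost cleavage or lost recruitment.

The human evidence rests on overexpressed fragments, mostly one peptide, with little replication, and trapping has not been shown directly in cells. Treat it as a possibility in frogs, and weigh any difference against variation between independent clutches.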